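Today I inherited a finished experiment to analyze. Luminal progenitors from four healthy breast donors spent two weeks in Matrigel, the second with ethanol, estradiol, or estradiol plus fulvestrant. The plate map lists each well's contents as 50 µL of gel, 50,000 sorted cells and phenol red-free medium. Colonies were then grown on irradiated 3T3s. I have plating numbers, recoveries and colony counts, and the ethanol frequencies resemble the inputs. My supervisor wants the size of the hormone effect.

The 3T3s make me pause over where they were used. When irradiated fibroblasts sit in the Matrigel during treatment, they can push progenitor frequency up about twofold without any hormone, and estradiol then appears to add little. This plate map shows that the sorted cells were on their own. They met the 3T3s only in the colony dishes, after treatment had ended. The ethanol wells also finished about where they began, so I have no inflated baseline to deal with.

The ordinary analysis will do. I will divide colonies by epithelial cells plated, take the estradiol-to-ethanol ratio within each donor, and summarize with donors as the replicates. The fulvestrant arm will tell me whether any gain depends on the estrogen receptor. For absolute expansion, I will multiply final frequency by cells recovered and divide by the product of input frequency and 50,000.

Because labs get mixed results with this hormone, I will check how well the four donors agree before generalizing. Nothing in the design calls for a rerun.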